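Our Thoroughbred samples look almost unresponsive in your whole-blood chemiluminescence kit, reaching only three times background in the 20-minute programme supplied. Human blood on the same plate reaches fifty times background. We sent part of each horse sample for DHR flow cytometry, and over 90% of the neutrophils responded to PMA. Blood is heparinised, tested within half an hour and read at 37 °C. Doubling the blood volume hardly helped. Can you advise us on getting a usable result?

The likeliest problem is that the 20-minute programme ends before your horse samples peak. With about 1 µM PMA, horse whole blood can take roughly 50 to 60 minutes to peak, so you are probably seeing only the early rise. The DHR result shows that the cells can respond, and the human control shows that the reagents and reader work. Horse blood may also give less light, so don't expect it to match human values.

I'd test these possibilities together on one plate, using two or three horses:

- Extend the run to at least 90 minutes at 37 °C, reading every one or two minutes. If your existing curves are still climbing at 20 minutes, that already supports this explanation. The timing may differ with your horses and PMA dose, so check that each curve turns down, and run longer if the maximum falls among the last readings.
- Try less blood, at final dilutions of about 1:20, 1:50 and 1:100. Extra blood adds light-absorbing haemoglobin and plasma antioxidants, which could explain why doubling it barely helped. Sample at rest, because excitement or exercise raises a Thoroughbred's haematocrit sharply.
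- Titrate PMA at roughly 0.1, 1 and 5 µM final, including the concentration used for DHR, in case the kit dose is suboptimal for horses.

Give each dilution an unstimulated control, and invert the blood immediately before pipetting because equine red cells settle within minutes. Choose the condition with the best reproducible separation from its control, and report area under the curve per neutrophil.

If the signal stays weak over the full run, let the blood sediment for 20 to 30 minutes and assay the leukocyte-rich plasma at a standard cell count. A brighter probe such as L-012 is another option.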